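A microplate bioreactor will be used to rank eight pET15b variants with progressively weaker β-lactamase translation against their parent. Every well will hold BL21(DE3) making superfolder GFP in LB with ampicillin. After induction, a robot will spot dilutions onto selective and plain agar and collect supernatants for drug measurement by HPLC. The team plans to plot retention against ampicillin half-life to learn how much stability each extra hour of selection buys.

Every well contains ampicillin, so drug lifetime never varies independently of the marker.

**Would a steep, tidy slope show what selection buys?**

It would not. Weakening this marker both prolongs ampicillin's life and delays plasmid loss, yet in batch GFP cultures the retention gain is essentially unchanged without the drug. The two can rise together without one causing the other.

**How should the plate be laid out and scored?**

Give the parent and each variant induced wells with and without ampicillin, plus uninduced wells. Check that each construct's dose kills the empty host while allowing full recovery of carriers. Sample over time, since late samples can hide a difference. Divide selective counts by plain counts, then subtract the parent's value within each medium.

**What should the team report?**

Each variant needs its own verdict. Where the gain shrinks or disappears in drug-free wells, report that selection contributes. Where it remains similar, report a gain independent of selection in those wells, and list the HPLC half-life as a separate finding.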